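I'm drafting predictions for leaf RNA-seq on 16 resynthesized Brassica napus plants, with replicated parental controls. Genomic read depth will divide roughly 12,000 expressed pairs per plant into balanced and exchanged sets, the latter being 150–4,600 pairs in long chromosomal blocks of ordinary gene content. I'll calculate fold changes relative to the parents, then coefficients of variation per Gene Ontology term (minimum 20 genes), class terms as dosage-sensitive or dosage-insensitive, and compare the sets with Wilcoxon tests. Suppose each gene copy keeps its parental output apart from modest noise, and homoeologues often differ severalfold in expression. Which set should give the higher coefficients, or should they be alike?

The readout responds to how much fold changes differ among pairs within a term. Taking each pair's summed expression relative to the parental sum, a balanced pair retains two copies of each homoeologue and gives a value near one, however unequal their outputs. Only the modest noise contributes to its coefficient.

An exchange replaces copies of one homoeologue with copies of the other. If their outputs differ fourfold, a 3:1 pair gives 1.3 or 0.7, and a 4:0 pair gives 1.6 or 0.4, depending on which is gained. Because the stronger homoeologue varies from gene to gene along a block, these shifts spread the values in both directions. With noise of roughly 0.1–0.2, exchanged coefficients might be roughly 0.25–0.5.

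Unequal set sizes could distort the comparison. Plants with only 150 exchanged pairs will contribute few terms, mostly broad ones, and small samples give less precise coefficients. At 20 genes, however, the downward bias is only a percent or two, far too small to hide this difference. Reads assigned to the wrong homoeologue could also add scatter, but largely cancel in the pair sum, and the exchanges are called independently from DNA.

The exchanged set should therefore give clearly higher coefficients than the balanced set, in both dosage-sensitive and dosage-insensitive terms. This follows from copy number and unequal parental output alone, so it would appear with no dosage-balance regulation at all. The supposition itself predicts no difference between the two functional classes unless their homoeologue biases differ.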